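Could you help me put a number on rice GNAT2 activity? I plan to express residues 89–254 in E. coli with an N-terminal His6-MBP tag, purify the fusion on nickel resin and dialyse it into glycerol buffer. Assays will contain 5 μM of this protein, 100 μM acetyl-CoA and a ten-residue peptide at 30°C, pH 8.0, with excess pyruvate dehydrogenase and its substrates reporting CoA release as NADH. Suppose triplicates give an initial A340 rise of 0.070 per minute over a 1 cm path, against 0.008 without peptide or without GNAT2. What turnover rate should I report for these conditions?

Each acetyl transfer releases one CoA, which pyruvate dehydrogenase converts back to acetyl-CoA while making one NADH. With the coupling enzyme in excess, the background-corrected NADH rate equals the acetylation rate.

Your net slope is 0.070 − 0.008 = 0.062 per minute. Dividing by NADH's extinction coefficient of 6,220 M⁻¹ cm⁻¹ and the 1 cm path gives 10 μM per minute, and dividing by 5 μM enzyme gives **about 2.0 min⁻¹, or 0.033 s⁻¹**.

Report this as the apparent turnover rate of His6-MBP–GNAT2(89–254) at 30°C, pH 8.0 and 100 μM acetyl-CoA, giving the peptide's sequence and concentration and the standard deviation of your triplicates.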